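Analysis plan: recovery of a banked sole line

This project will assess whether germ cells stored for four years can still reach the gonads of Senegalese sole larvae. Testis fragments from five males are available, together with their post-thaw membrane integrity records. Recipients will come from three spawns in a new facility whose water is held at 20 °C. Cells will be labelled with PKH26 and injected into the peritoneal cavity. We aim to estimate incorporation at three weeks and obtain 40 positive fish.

**Recipient stage.** Larvae will be eligible when they are just beginning metamorphosis, at close to 5.2 mm. Early eye migration is acceptable, whereas full settlement excludes a fish. Injecting at the first manageable age to get ahead of immunity could reduce incorporation from roughly a quarter to a tenth or less, making sound cells appear damaged by storage. Late injection carries a similar cost.

**Timing.** Onset falls near day 10 at 22 °C. Lacking local records, we will use days ≈ 220 / temperature in °C, giving day 11. This estimate is untested and the optimum is imprecisely known, so daily staging from day 8 will decide the date for each spawn.

**Numbers.** Larvae injected = positives wanted / (survival × 0.27). With survival assumed to be 0.8, we need 186 and will inject 225.

**Outcomes.** For each replicate batch, we will report the fraction of examined larvae with label in the gonadal region, and give survival separately. Uninjected siblings will establish background mortality and autofluorescence. Positive scores will not be treated as proof of donor gamete production.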